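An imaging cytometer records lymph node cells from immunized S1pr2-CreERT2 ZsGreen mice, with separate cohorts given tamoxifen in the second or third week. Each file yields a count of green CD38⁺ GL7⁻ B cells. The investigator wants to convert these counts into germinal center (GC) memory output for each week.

In either week, Cre marks both GC cells and activated cells that become memory directly. The count is therefore N = G + D, where direct output D can roughly equal GC output G. Isotype gating loses much of G, and antigen gating can favor D.

Division distinguishes them. Add doxycycline-repressible H2B-mCherry, stopping synthesis three days before tamoxifen. After n divisions, brightness is F₀/2ⁿ, where F₀ is follicular brightness. GC progeny typically divide at least four times, so green memory below about F₀/16 approximates G. Findings differ between laboratories, so confirm that each mouse's GC cells fall below this boundary.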